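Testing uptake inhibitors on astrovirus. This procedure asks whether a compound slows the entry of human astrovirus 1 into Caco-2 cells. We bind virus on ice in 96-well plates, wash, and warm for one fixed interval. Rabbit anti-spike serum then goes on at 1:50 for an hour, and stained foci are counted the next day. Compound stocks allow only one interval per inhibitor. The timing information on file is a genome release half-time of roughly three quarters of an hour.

1. Plan on about two hours of warming. Although uptake precedes genome release, half-escape from polyclonal serum can take nearly three times as long. Stopping early leaves too few control foci to reveal inhibition.
2. Fix the serum, dilution, exposure time and temperature, and recalibrate after any change. The reagent matters: with a monoclonal, expect nearer one hour.
3. Add serum at time zero. More than a few foci suggests incomplete neutralization or premature warming.
4. Run vehicle alone at 0, 30, 60, 120, 180 and 240 minutes. This spends no compound and checks the two-hour estimate, which rests on limited evidence.
5. Divide foci with serum by foci without it, and interpolate the time giving 0.5. Extend the series if counts are still rising. If the first warmed sample exceeds 0.5, repeat earlier, because interpolation needs points on both sides. Some viruses, such as metapneumovirus, can escape within minutes.
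6. Test compounds at that time, dividing each by its own serum-free wells to allow for effects on overall infection. Slower entry lowers this fraction.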